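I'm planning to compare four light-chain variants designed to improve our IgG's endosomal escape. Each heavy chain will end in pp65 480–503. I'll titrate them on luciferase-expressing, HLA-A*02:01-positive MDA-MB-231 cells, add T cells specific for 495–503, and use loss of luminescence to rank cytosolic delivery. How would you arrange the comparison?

Taken at face value, those curves could make a variant with no escape look successful. The 480–503 fusion supplies epitope to MHC-I on the cell surface without being internalized. Any killing from true delivery is mixed with killing from that route, so your ranking would be unreliable.

First, reclone all four variants and their parent with pp65 480–516. This preserves the 15 upstream residues and places 13 native residues beyond the epitope. That extension prevents loading from the medium, yet supports killing on a par with minimal peptide. Don't economize on it: about 13–16 residues perform best, and under about seven nothing is presented.

Next, put the identical insert on an escape-deficient antibody. Titrate all six proteins side by side at 37 °C, holding exposure time and the T cell to target ratio constant. Include wells without antibody for baseline and wells with free 495–503 as a positive control. Rank the variants using these tailed constructs, with the escape-deficient curve as your negative reference.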